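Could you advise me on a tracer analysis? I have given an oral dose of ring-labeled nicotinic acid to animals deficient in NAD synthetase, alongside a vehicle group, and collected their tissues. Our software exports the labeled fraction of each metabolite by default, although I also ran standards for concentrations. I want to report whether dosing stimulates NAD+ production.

Use those standards to export absolute amounts, including M+0. Your precursor can deliver ribose while leaving its label behind: BST1 substitutes native nicotinamide for the base of nicotinic acid riboside (NAR), and the nicotinamide riboside (NR) formed feeds NAD+ independently of synthetase. Labeled fractions miss this.

Estimate dosed-minus-vehicle differences in mean total and unlabeled NAD+, with confidence intervals. Report expansion if the total rises. Suggest exchange if the gain is unlabeled and labeled NAR and unlabeled NR rise too. Evidence is narrow, mostly from high-dose mouse intestine, so examine those intermediates wherever you sample.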